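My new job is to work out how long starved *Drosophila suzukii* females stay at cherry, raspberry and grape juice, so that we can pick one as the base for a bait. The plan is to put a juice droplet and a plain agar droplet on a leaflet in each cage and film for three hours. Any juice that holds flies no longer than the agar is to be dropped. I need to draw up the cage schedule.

I should test every juice against topped-up water as well as agar, and put the two blanks against each other. Our rule for dropping juices assumes that agar is ignored, but hungry females in leaf assays spend over ten times as long on it as on water. Perhaps any lasting, moist droplet interests them, though that's only a guess. Whatever the cause, I could discard a useful juice because its competitor also holds flies.

That makes seven pairings: three juices against each of two blanks, plus agar against water. At about eight cages each, I need 56 runs. I'll use 20 µl throughout, check that 12% agar keeps its shape without flies, and replenish the water well before an hour is up.

Could I just subtract the agar time measured beside water? No, attention to agar shifts with whatever is next to it.

If the blanks come out alike, I'll shortlist against water. If a juice beats water but not clearly agar, I'll report both results and keep it under consideration.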